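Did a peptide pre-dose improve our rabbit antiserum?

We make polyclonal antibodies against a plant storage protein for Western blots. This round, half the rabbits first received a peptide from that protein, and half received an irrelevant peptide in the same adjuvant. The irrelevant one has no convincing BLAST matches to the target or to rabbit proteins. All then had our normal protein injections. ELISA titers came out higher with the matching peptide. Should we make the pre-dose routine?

Not yet, because your irrelevant peptide may have lowered the other rabbits' titers. Drops of roughly threefold are possible even with no homology and no detectable response to the pre-dose. The evidence is limited and comes from mice, so check in your rabbits.

Repeat both groups alongside one pre-dosed with adjuvant only, keeping the protein injections identical. Compare log10 titers using ANOVA with Tukey intervals. Adopt the peptide only if it beats both groups. If it matches adjuvant alone while the irrelevant peptide falls below, your apparent gain was suppression by the control.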